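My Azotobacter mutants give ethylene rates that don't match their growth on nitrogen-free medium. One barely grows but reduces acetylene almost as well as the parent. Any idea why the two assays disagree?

Your mutant probably reduces acetylene well but N2 poorly. Acetylene needs only two electrons and binds to less reduced states of nitrogenase, whereas N2 needs the enzyme to accumulate more electrons before it binds. Substitutions near the cofactor can therefore spare one activity and cripple the other, as can homocitrate deficiency in nifV mutants.

Alternatively, the conditions may explain it. A dense suspension in a sealed vial draws oxygen down, protecting a sensitive mutant that fails in a dilute, well-aerated flask. The strain could also have a general growth defect or trouble assimilating fixed nitrogen.

Start by growing mutant and parent with ammonium, and without it at both normal and reduced aeration. Poor growth with ammonium points beyond nitrogenase, so complement or rebuild the strain to check for a second mutation. Rescue by lower aeration suggests oxygen sensitivity. If nifV could be affected, try adding homocitrate.

If only ammonium restores growth, measure 15N2 incorporation alongside acetylene reduction in the same cultures. Expect roughly three or four ethylenes per N2 for a parent using Mo nitrogenase, and far more for an N2 reduction mutant. Without isotope access, measure total nitrogen gain in nitrogen-free medium.

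Check that your rates are linear and expressed per protein, too, since nitrogen-starved Azotobacter accumulates storage polymer that distorts OD.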